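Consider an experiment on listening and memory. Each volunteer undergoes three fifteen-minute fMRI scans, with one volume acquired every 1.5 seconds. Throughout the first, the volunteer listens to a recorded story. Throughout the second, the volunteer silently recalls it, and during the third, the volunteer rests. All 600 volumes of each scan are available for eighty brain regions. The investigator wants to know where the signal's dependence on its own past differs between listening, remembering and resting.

Apply ordinary detrended fluctuation analysis to each intact scan, and compare the resulting Hurst exponents directly.

Memory experiments need a special reference when encoding and retrieval last only seconds, so that pieces from many trials must be joined to make a usable series. Joining generally pushes the task exponent above its whole-run value and close to that of rest treated similarly. In this design, however, each mental state occupies an entire scan. Nothing is cut or joined, and intact rest is already the matching reference.

1. Preprocess all three scans identically, and check that head motion is comparable, since filtering and motion can both affect the exponent.
2. For each region and scan, subtract the mean and take the cumulative sum of the series.
3. Choose logarithmically spaced window sizes s, from about 10 points to at most a quarter of the series, here 150 points.
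4. For each size, divide the summed series into windows, fit a quadratic in each and subtract it. The root-mean-square residual across all windows is F(s).
5. Plot log F against log s, and select one range over which all three conditions are straight. The slope over that range is H.
6. Compare listening, recall and rest within participants for each region, correcting for the number of tests. A whole-brain average may conceal local effects.
7. Check the calculation by shuffling individual time points and repeating it. H should come out near 0.5.

A value near 0.5 indicates uncorrelated fluctuations, and larger values indicate greater persistence over the fitted scales. State those scales in seconds, and remember that the smooth haemodynamic response contributes at the shortest ones. Cutting and shuffling the resting scan would only harm this comparison, because it would destroy slow structure that the two task scans retain.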